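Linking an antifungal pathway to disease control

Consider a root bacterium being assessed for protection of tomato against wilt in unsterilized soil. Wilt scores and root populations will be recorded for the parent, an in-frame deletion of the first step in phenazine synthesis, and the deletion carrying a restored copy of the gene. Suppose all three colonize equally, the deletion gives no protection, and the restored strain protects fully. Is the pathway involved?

An early-step deletion is ambiguous when the phenotype persists, because the surviving enzymes might make the product from an intermediate in the surroundings. That outcome calls for a late-step deletion and a feeding test.

In this case protection disappears, so no outside supply is masking the loss. Its return on complementation ties the effect to the deleted gene, and equal colonization excludes poor establishment. The ordinary comparison of wilt scores is sufficient, with no further mutant. Report that the phenazine pathway contributes to protection in this soil.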